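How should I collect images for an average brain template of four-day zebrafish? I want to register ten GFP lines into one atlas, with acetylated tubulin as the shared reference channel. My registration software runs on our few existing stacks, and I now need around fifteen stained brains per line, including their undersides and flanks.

Registration needs whole, unobstructed brains, and hand-dissecting 150 after paraformaldehyde takes over twelve hours. Fix anesthetized larvae for several hours in 2% trichloroacetic acid in PBS with 1% Triton X-100 instead. Wash, digest in collagenase (1 mg/mL in PBS, 10–20 minutes), and wash again once they start crumbling. Swirl gently and the brains drop out, ready for GFP and tubulin antibodies, which both work well. Bright-field detail and some other antigens deteriorate. Shape preservation is unmeasured, so compare a few with dissected brains before building your template.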